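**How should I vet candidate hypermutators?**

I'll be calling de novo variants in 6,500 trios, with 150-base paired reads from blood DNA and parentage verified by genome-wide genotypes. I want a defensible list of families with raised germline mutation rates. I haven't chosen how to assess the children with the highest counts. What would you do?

**Best answer**

Wrong parentage is the usual fear, but your genotypes have excluded it.

What remains is that you infer a gain in the offspring from a blank in the parent's specimen. A loss from the specimen produces exactly the same difference.

If one parent's blood is mostly a clone with a deletion, variants transmitted on that haplotype look de novo. Counts err upward, and your list acquires families with ordinary germlines.

Treat an extreme count as a possible parental blood deletion until you've seen where the calls lie. Allele fractions near 0.5 and phasing to one parent won't distinguish it. Find outliers by negative binomial regression on both parents' ages, with an identity link and a threshold of P < 0.05/6,500. Plot their calls by position, and inspect any cluster for loss of heterozygosity in either parent. Mask such regions and recount, then refit without the artifactual trios. Only excesses spread across the genome should go forward as candidates.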